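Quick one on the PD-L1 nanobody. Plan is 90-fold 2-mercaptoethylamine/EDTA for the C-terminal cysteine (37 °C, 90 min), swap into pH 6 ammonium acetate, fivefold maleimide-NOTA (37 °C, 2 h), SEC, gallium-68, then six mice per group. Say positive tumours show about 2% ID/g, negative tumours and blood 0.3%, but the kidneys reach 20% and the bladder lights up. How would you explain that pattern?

At roughly 15 kDa, a nanobody is filtered rapidly by the glomeruli, which clears the blood. Some is reabsorbed by the proximal tubules, where gallium-NOTA catabolites linger, and the rest enters the urine.

Could reduction or conjugation have spoiled binding? Mild 2-mercaptoethylamine treatment generally spares the buried disulfide, and the C-terminus lies opposite the binding loops. A badly damaged binder would also leave both tumours near background, whereas your positives are about sevenfold higher, so it is binding well enough.

You're seeing PD-L1-specific tumour targeting with normal renal clearance: the kidney signal is tubular retention, and the bladder signal is excreted activity.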